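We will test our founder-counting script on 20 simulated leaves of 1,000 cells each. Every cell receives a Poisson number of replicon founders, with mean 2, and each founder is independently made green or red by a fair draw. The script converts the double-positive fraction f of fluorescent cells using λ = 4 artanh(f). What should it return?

The formula builds in a proportion without testing it, and a wrong built-in value distorts whatever is estimated. In brain imaging, imposing too few networks probably merges distinct signals and creates false connections.

Such distortion needs the assumption to be false. In real leaves it can be: even on a shared plasmid, one colour may supply just 13–32% of founders, so assuming equality can halve λ, and the share must be estimated too. Here, though, the fair draw makes it exactly a half. There is no error for λ to absorb, and the script should return 2, give or take sampling noise.

1. Generate the leaves as drafted.
2. Divide double-positive cells by all fluorescent cells, expecting about 0.46.
3. Apply the usual formula and confirm that the estimates centre on 2.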